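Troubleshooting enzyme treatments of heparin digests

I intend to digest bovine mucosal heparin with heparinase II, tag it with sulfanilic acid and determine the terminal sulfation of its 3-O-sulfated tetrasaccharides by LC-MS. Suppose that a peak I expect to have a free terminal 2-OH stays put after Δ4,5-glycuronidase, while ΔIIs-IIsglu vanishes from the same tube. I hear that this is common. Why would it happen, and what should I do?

What happens: In these digests, most fully N-sulfated, 3-O-sulfated tetrasaccharides with a free terminal 2-OH withstand a day with 20 milliunits of glycuronidase at room temperature. Loss of ΔIIs-IIsglu shows that your enzyme is active, but it does not show that the survivors are 2-O-sulfated. With heparinase II, expect about one surviving tetrasaccharide peak in four to lack that sulfate.

Why: The cause is unsettled. Some failures may reflect a missing 6-O-sulfate on the adjacent glucosamine, although certain species assigned that sulfate appear to resist too. The tag might contribute. Neither the tag nor the 3-O-sulfate is an absolute barrier, since your cleavable peak has both.

Remedy: Extra glycuronidase and extra time are unproven cures, so switch to Δ4,5 2-O-sulfatase. Dilute 100 µL of tagged digest three- to fivefold with 5 mM sodium phosphate, pH 7.0, add 20 milliunits, and leave it for 24 hours at room temperature. Run it beside untreated digest and confirm that ΔIs-IIsglu has converted. If your peak gives way to a product 80 Da lighter, record a terminal 2-O-sulfate. If it withstands this enzyme too, record a probable free 2-OH.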